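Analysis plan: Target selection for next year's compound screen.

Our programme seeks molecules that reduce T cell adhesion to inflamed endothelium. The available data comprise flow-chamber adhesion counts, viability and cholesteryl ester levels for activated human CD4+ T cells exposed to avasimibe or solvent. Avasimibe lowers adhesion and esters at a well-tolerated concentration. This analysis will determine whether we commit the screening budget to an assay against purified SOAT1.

Funding will depend on first identifying the responsible enzyme, because avasimibe also suppresses glucosylceramide synthase in these cells and could send us after the wrong target. We will compare plasma membrane hexosylceramide/ceramide ratios with donor-matched solvent controls, treating consistent decreases as suggesting synthase suppression. Adhesion will be retested with solvent, avasimibe, eliglustat and pactimibe, matching the SOAT inhibitors for ester depletion. D-PDMP, being insufficiently selective, will only benchmark lipids. SOAT advances if pactimibe reduces adhesion without changing sphingolipids. The synthase advances if eliglustat reduces it. If both succeed, both remain candidates.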